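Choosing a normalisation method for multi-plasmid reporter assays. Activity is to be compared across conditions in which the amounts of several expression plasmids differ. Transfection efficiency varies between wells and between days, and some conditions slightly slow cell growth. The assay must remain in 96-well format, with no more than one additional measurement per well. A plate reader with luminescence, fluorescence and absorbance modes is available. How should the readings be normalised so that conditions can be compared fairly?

Co-transfect a fixed amount of a constitutive second luciferase and divide the reporter signal by it, well by well. For a firefly reporter, use Renilla with a sequential dual assay. This one extra reading accounts for transfection efficiency and cell number together, so it also covers the slower growth.

Start with 100 ng DNA per well, including 2 to 5 ng of TK-Renilla. Keep the reporter amount, total DNA and transfection reagent constant, making up differences with empty vector carrying the same promoter as the expression plasmids. Put both reporters in one master mix and use white plates.

Subtract untransfected background from each channel, calculate the ratios, and express them relative to a reference condition on every plate to correct for daily variation. Run triplicate wells on at least three days and analyse log ratios, treating each day as one replicate.

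Always inspect the raw Renilla values, because expressed proteins can activate or suppress the control. If Renilla changes with plasmid dose more than growth explains, lower the doses or try another promoter, such as PGK.

NanoLuc is a better control if Renilla is too dim, while a co-transfected fluorescent protein is cheaper and can be read live, though less sensitively. Protein or viability assays miss transfection differences, so reserve them for stable reporter lines.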